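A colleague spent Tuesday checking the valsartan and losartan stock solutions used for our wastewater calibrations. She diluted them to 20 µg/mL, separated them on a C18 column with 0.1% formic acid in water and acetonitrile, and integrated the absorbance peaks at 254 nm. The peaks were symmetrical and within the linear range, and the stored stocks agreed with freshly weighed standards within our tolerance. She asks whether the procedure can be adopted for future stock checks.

The procedure is suitable as written. Sartans in formic acid deserve a second look when they are measured by electrospray, because on a Jet Stream source most can yield about ten times the [M+H]+ signal with 1 mM ammonium fluoride instead. Her measurement, however, uses ultraviolet absorbance. The fluoride gain concerns ion production in a mass spectrometer, which plays no part in these peak areas. She should keep the formic acid and continue comparing stored stocks with fresh standards under identical conditions.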